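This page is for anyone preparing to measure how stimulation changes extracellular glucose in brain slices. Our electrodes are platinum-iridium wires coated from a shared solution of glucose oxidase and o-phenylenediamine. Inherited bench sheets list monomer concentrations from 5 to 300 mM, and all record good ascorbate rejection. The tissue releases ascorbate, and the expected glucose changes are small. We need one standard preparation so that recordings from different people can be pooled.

1. **Start with 300 mM monomer.** This choice matters most. Dilute baths still seal the wire but can capture so little active enzyme that sensitivity drops by tens of times. Released ascorbate could then pass for a glucose change. Deposit at +0.7 V versus saturated calomel for 15 minutes.

2. **Make savings on enzyme first.** At this monomer level, 1 mg/mL can perform as well as 5 mg/mL. A high enzyme-to-monomer ratio does not ensure good loading.

3. **Test any dilution stepwise against undiluted controls.** Use several electrodes per recipe. Support for the effect is narrow and other laboratories report mixed results, so confirm its direction with our geometry and perfusion setup. No safe minimum is known.

4. **Try distilled water without added electrolyte.** Sealing takes minutes rather than seconds, but relative interference may fall severalfold. Potassium chloride can cost about half the sensitivity.

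5. **Calibrate glucose toward saturation.** Fit J = Jmax/(1 + KM/[glucose]) and estimate sensitivity as Jmax/KM. Low Jmax suggests scarce active enzyme, whereas high KM suggests hindered glucose access.

6. **Divide each electrode's glucose slope by its hydrogen peroxide slope.** Expect roughly 2% from a good sensor. This separates enzyme faults from detection faults.

7. **Measure ascorbate permeability.** Divide coated current by bare current at 1 mM, expecting 0.1–0.3%. Repeat at lower concentrations, because the response is nonlinear and recipes can change rank.

8. **Adopt the recipe with the lowest ascorbate-to-glucose current ratio.** Use the concentrations expected in the slice, or 1 mM each if these are unknown. The rejection figures on the old sheets cannot reveal missing enzyme, and the speed of current decay during deposition does not predict blocking.

9. **Recalibrate before and after recordings.** Long-term stability is not established, and pooled data need a reliable sensitivity for every electrode.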